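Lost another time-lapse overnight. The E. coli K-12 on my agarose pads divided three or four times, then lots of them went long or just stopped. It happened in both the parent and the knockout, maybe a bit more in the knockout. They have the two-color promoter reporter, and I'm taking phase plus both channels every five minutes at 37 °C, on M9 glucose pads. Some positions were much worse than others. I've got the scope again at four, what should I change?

Cut the fluorescence exposure first. Filamentation and arrest in both strains after a few divisions most likely mean phototoxicity. Keep phase every five minutes, but take fluorescence every 15 to 20, halve the intensity and use 2×2 binning. Reduce the bluer channel most, and space positions so their illumination doesn't overlap.

Two other causes could explain the variation between positions:

- The pad may be drying, especially if the bad positions were near edges or drifted out of focus. Use a fresh, thick 1.5% agarose pad in a sealed dish with damp tissue.
- Crowded fields may be running short of oxygen or nutrients, though that explains stopping better than elongation. Start with a few exponential cells per field, grown in M9 glucose, and leave air beside the pad.

Before four, look at unimaged areas of last night's pad if you still have it. Healthy colonies there implicate the light.

Tonight, give each strain a few positions with the old settings, a few with phase only, and the rest with reduced exposure. If phase-only cells also fail, measure the temperature at the pad and remake the medium. If the reporter is on a plasmid, leave its antibiotic out of the pad and include plasmid-free cells to check burden. Judge the knockout only once the parent grows normally.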